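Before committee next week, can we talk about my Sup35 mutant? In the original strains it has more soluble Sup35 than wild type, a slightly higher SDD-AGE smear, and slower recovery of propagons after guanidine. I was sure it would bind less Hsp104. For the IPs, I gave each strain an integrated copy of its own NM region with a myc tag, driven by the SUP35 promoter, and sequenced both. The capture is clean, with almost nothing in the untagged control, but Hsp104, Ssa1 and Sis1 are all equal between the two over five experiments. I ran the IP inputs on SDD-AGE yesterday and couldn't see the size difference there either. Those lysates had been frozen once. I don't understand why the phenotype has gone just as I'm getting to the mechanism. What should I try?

My best bet is that the extra NM-myc copy has masked the phenotype. NM joins the aggregates and can erase a size difference, even at single copy, from the native promoter and with the matching mutation. It may recruit chaperones more readily and so offset a fragmentation defect, but that is unproven. Your IPs may be accurately reporting on strains that no longer differ.

Not every mutant is masked, so run fresh lysates of both original and both tagged strains on one SDD-AGE gel at matched protein levels, with a frozen aliquot of each, and probe for Sup35. Check soluble full-length Sup35 too.

- If only the originals differ, blame the construct. IP from the originals with Sup35 antibody, or tag each strain's full-length Sup35 at the M/C junction and first recheck all three phenotypes beside the originals.
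- If the tagged strains differ when fresh, suspect freezing or the IP lysis conditions, and use fresh, gently prepared lysate.
- If neither pair differs, return to your earliest stocks. A prion variant can also shift during transformation, so compare several independent clones when rebuilding.

Calculate binding as co-captured chaperone / [captured Sup35 × (1 − s)], where s, the soluble fraction, is the Sup35 signal entering an SDS-PAGE gel after heating in SDS at 53°C divided by that after 100°C. If binding is still equal in validated strains, it may be real. Hsp104 could bind normally but fragment the mutant less efficiently, and comparing polymer thermal stability in SDS would be a useful next test.

For committee, you have three consistent phenotypes pointing to reduced fragmentation. Present the IPs as no detectable difference in the presence of NM-myc, and that one gel should tell you whether the binding hypothesis has been tested yet.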